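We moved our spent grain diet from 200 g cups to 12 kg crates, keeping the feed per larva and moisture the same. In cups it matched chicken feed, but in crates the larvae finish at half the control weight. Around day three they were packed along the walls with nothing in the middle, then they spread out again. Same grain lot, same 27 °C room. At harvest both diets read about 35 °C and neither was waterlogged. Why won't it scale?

My best bet is that the crates overheated around day three. Larvae and microbes both generate heat, which a cup sheds easily but a 12 kg bed retains. Spent grain can self-heat past 45 °C, and larvae crowding the walls are typically escaping a hot core. They lose feeding time while microbes consume the best of the feed. The 35 °C at harvest would miss an earlier peak, since grain can heat early and cool off while chicken feed warms late.

The next possibility is an oxygen-starved middle, since wet grain can pack down without looking waterlogged. Less likely, the larvae were simply more crowded, because equal feed per larva doesn't mean equal larvae per square centimetre.

To tell these apart, run a crate of each diet with loggers in the centre and at the wall, or probe twice daily from setup to harvest. A core well into the 40s as the larvae leave points to heat, though there is no firm cutoff, so note how long it stays hot. A cooler core that smells sour or putrid points to poor aeration. If it is neither, check stocking, aiming for roughly five larvae per square centimetre or fewer.

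In the same run, try the likely fix. Keep the bed about 4 to 5 cm deep and give the same total ration in thirds, on days zero, three and six, for example. Leave gaps between crates and move air across them with a fan. Use three crates per treatment if you can, with cups alongside, and weigh 50 larvae from each daily to see when growth diverges. Check moisture too, as the fan will dry the surface.

These changes also improve aeration. To confirm that heat is what costs the weight, run both diets with and without cooling, keeping ration, moisture and density the same. If the cooled cores track each other and the weight gap shrinks, heat is implicated.

If the core still approaches 40 °C, turn the bed and drop the room to 23 to 25 °C for those days. For a compacted bed, mix in some coarse bran or chopped straw. If you must feed everything at once, spread the grain and larvae over two crates. Keep the grain chilled between feeds, because it spoils within a day or two and can arrive in the crate already heating.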